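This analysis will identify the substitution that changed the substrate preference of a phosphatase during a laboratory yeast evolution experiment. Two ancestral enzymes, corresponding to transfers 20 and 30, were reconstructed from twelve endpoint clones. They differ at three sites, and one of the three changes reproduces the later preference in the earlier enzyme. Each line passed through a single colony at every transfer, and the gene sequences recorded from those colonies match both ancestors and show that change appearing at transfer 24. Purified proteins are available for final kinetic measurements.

The gene was sequenced at every single-colony transfer, so the substitution's place in the lineage has been observed directly. Twelve endpoint sequences alone would call for more care. When timing is inferred from a few descendants, a residue gained independently in several of them can be assigned to their common ancestor, and it may reproduce the functional shift despite being misdated. Here the records confirm both ancestors and put the change between them. We will therefore proceed with standard mutational attribution, without sampling additional descendants.

We will measure catalytic efficiency on both substrates for the two ancestors, the three single mutants and the three double mutants, using independent protein preparations. Preference will be expressed as the logarithm of the ratio of the two efficiencies, with confidence intervals. Each mutant's change in preference will be compared with the full difference between the ancestors, and the combinations will reveal any interactions. If the candidate accounts for the shift in these measurements, we will report it as the cause in this lineage.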